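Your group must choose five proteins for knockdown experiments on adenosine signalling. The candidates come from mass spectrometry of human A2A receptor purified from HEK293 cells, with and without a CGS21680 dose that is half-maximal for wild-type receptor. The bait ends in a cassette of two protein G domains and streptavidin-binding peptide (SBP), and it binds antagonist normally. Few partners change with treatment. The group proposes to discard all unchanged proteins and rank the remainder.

1. Can the unchanged proteins be discarded?

No, because the bait may hardly have signalled. With this cassette on its tail, A2A needs around twenty times more agonist to give a half-maximal cAMP response, although antagonist binding is intact. Raising the dose is no sure remedy, since the cassette may also obstruct partners.

2. What must be done before ranking?

Move the cassette to the N-terminus, in the order protein G domains, TEV site, SBP and receptor. That end tolerates it although it is short and has no signal peptide. Run complete CGS21680 curves on about three clones and untagged lines, matching Bmax so that receptor reserve cannot hide a fault. Look for similar maxima and EC50(tagged)/EC50(untagged) within clonal variation of one. Then repeat the purification, including untransfected cells, and rank specific partners by their change with agonist.

3. What uncertainty remains in the new shortlist?

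Chaperones may come from immature receptor that never reached the plasma membrane, so check the surface fraction. Normal cAMP also does not establish normal internalisation, which needs testing before trafficking proteins are pursued.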